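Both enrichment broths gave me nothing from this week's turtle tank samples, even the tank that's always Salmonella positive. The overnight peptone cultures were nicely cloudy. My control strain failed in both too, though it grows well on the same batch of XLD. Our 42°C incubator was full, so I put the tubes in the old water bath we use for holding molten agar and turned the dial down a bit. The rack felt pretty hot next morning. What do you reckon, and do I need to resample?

The water bath almost certainly cooked them. Agar baths usually sit around 50°C, and Salmonella can fail in selective broth only a couple of degrees above 42°C. That would explain the control failing in both broths while growing on XLD. You only need to resample if the peptone cultures are gone.

1. Check the bath before touching the dial again, using a reliable thermometer in a tube of water where the rack sat. You want 41 to 42.5°C. Read it again next morning, since old thermostats drift.
2. If you refrigerated the peptones, repeat the transfers with 0.1 mL into 10 mL RV and 1 mL into 10 mL tetrathionate, or your usual pair. Up to 72 hours in the fridge is fine. Older ones are worth reviving in fresh peptone overnight, but resample any tanks that come up negative.
3. Incubate for 24 hours in the proper incubator, with your control. If space is still short, give it to the RV and run tetrathionate at 37°C, accepting more background growth.

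If the bath really holds 42°C, check how the broths were made and test the control in old and fresh batches. Either way, record this run as invalid, since its negatives tell you nothing about the tanks.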